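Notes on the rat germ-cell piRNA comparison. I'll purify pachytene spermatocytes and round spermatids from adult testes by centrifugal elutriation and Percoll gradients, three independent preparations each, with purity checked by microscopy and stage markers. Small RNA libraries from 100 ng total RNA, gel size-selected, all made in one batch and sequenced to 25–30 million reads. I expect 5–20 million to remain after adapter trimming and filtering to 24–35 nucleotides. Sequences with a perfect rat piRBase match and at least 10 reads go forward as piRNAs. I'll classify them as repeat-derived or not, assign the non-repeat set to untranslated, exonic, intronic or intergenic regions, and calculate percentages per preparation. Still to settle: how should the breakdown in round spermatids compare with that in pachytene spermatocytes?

The expectation follows from when these RNAs are made. Pachytene piRNA production starts during meiotic prophase, when A-MYB activates a set of long precursor transcripts, mostly from intergenic clusters that are relatively poor in repeats. The resulting piRNAs, bound to PIWIL1 and PIWIL2, dominate the population and persist through the meiotic divisions into round spermatids. Both fractions therefore sample largely the same pool. The more transposon-rich fetal population will contribute very little.

Is 10 reads permissive enough to let junk distort the percentages? At 5–20 million retained reads, it corresponds to about 0.5–2 reads per million. A spurious sequence would also have to be the right length and match piRBase perfectly. Some RNA fragments will pass, but to change the comparison they would have to make up a substantial share of the set and differ between stages. Genuine piRNAs overwhelmingly dominate this size range in both cell types, and the libraries share one batch and one filter. Sequences near the threshold carry little weight in read-based percentages. They count for more among distinct sequences, but most will simply be rarer products of the same clusters. The cutoff can stay.

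I expect the two breakdowns to be very similar. In both, most piRNAs should be non-repeat, roughly three quarters or more depending on the annotation. Intergenic regions should be the largest class within that set, with smaller contributions from introns, coding exons and untranslated regions. Individual piRNAs may change in abundance, and categories may move by a few percentage points, but round spermatids should show essentially the same distribution of genomic origins as pachytene spermatocytes.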